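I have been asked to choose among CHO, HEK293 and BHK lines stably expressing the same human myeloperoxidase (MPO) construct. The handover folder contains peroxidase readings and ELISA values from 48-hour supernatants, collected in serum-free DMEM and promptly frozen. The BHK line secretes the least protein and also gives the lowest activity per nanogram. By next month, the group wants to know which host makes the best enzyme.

What happened to the enzyme during those two days? Cells and illuminated medium generate hydrogen peroxide, which permanently inactivates MPO while the ELISA keeps counting it. Exposure varies by host, and low expressors probably suffer most, so BHK could really be the best. Leaving out serum probably made matters worse, and freezing came too late.

I need new cultures with catalase present throughout. I will use complete medium, shield it from light, and renew it with fresh catalase every 24 hours. Since 0.5 µM is only a starting point, I will titrate and choose one dose at which specific activity plateaus in all three hosts. My controls will be catalase-free cultures and untransfected cells with catalase.

Each harvest gets 50 nM catalase and 1 mM PMSF, a spin, and storage at −80°C. Catalase would consume my assay's peroxide, so I will capture MPO on antibody-coated plates and wash before adding TMB. With an ELISA in separate wells and one purified standard for both assays, I can calculate 100 × active MPO / total MPO. Only gaps that survive saturating catalase will suggest different enzymes.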